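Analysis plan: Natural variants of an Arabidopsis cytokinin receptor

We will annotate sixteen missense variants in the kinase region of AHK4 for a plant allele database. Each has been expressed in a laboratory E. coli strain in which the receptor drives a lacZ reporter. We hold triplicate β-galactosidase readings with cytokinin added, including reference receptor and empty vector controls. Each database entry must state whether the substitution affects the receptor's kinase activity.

Annotating directly from β-galactosidase could enter seriously weakened receptors as neutral, because the activity they retain may be enough for full reporter output. That error would survive further replication and a normal immunoblot. Every neutral entry will therefore require a direct autophosphorylation measurement.

1. We will provisionally list reporter-normal variants as unresolved and purify them first. Reporter-defective variants will be immunoblotted for abundance and purified next.

2. AHK4 has its own receiver domain, which can take phosphate from the histidine. All purified constructs, including the reference, will carry alanine at the receiver's accepting aspartate. The negative control will also carry alanine at the accepting histidine.

3. A reference time course with [γ-32P]ATP and cytokinin will confirm that our preparation is active and define the linear window. Later samples will be excluded, since they let slow variants approach the reference.

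4. Equal amounts of each protein will be labeled within that window in at least three experiments. Following SDS-PAGE, we will quantify label by autoradiography and protein by Coomassie staining.

5. We will regress background-subtracted label per protein on time and report variant slope divided by reference slope, with a confidence interval.

6. The threshold will be 0.5, an arbitrary value that we will lower if it falls within the variation among reference preparations. Intervals crossing it will remain unresolved.

7. Weak variants will undergo size-exclusion chromatography to detect aggregation. If one signals in cells but shows no labeling, we will investigate purification damage and detection limits before annotating it.

Entries will display both assays and use these categories.

| Reporter | Labeling rate | Entry |
|---|---|---|
| Normal | Low | Impaired, masked in cells |
| Normal | Normal | Neutral under these conditions |
| Defective, receptor present | Low or absent | Impaired |
| Defective | Normal | Pending phosphotransfer, phosphatase and localization tests |

Reporter-normal variants that resist purification will be recorded as supporting reporter control, with kinase activity undetermined.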